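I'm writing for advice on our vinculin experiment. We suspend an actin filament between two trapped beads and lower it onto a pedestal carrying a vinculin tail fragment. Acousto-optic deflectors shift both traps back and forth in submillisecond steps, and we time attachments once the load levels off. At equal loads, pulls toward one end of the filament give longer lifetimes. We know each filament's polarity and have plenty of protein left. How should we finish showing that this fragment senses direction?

Your lifetimes come from bonds that were first jerked to a load and then held there. Treating them as a function of that load assumes the jerk leaves no trace. Abrupt loading can, however, create a directional difference that is absent under slow ramps, and a two-trap assay loads abruptly too. More events or a longer dead time would not undo a change in the bond. I would therefore make ramps the deciding experiment.

1. Use the same protein batch. Park both traps and drive the pedestal back and forth along the actin at constant speed.
2. Set speed times the combined trap stiffness to 5–6 pN/s. Two traps totaling 0.06 pN/nm need about 90 nm/s.
3. Calculate bond load from the net force on both beads. Retain attachments that start at zero net load, dropping any that form before the dumbbell returns to rest.
4. Fit a line to the last 200 ms of force before every rupture. These slopes give r(F), the actual loading rate, which compliant linkages reduce and make force dependent.
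5. For each direction, estimate the rupture-force probability density p(F) and the fraction S(F) surviving to each force. The off-rate is k(F) = r(F)p(F)/S(F).
6. Bootstrap confidence bands and compare the two rupture distributions with a Kolmogorov–Smirnov test.
7. Run an actin binder known to be asymmetric under gentle loading. Also check low-force rates against unloaded fluorescence lifetimes, allowing for faster release from any vertical pull.
8. Overlay step and ramp rates, one direction at a time.

If the protocols agree, your existing data stand. If they disagree, call the asymmetry protocol dependent and lengthen the step's rise time to investigate. The discrepancy has been shown for just one dynein fragment, and the spike is only its suspected cause, with no known safe threshold. Your fragment may well be directional, and the ramps will test that.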